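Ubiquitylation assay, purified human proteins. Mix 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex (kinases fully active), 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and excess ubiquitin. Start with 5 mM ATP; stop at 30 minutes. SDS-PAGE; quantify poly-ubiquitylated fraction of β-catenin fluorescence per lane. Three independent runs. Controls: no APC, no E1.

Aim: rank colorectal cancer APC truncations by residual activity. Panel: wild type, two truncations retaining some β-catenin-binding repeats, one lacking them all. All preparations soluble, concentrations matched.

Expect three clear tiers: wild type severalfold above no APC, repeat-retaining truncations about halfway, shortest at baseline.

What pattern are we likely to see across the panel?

The ranking requires the ubiquitylated fraction at 30 minutes to reflect reaction rate. Matched, soluble preparations address unequal input, and omitting E1 identifies ubiquitin-dependent signal, but neither shows that the reaction is still running when sampled.

ATP and ubiquitin are in excess, so β-catenin will run out first. Complete conversion requires only about seven substrates per AXIN1 complex and ten per ligase, or one every three to four minutes. Four phosphorylations per substrate amount to roughly one phosphate per complex per minute. These are modest demands on fully active kinases and a neddylated SCF ligase, even allowing for slow chain extension by UBCH5.

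Saturation of wild type alone would compress the upper tiers, but the baseline matters more. AXIN1 binds β-catenin and both kinases directly, and βTrCP recognises the resulting phosphodegron without APC. APC should help most when β-catenin is scarce, whereas at 1 µM, even micromolar affinity gives substantial AXIN1 occupancy. The reaction without APC could therefore also approach completion. For illustration, first-order rates of 0.1, 0.25 and 0.4 per minute would give about 95%, 100% and 100% conversion, concealing a fourfold range. Wild type can only be threefold above baseline if the latter converts no more than a third of the substrate, which nothing here ensures.

Nor would a match between the shortest truncation and no APC establish inactivity, since any residual contribution would be hidden at the plateau.

I therefore expect similarly high ubiquitylation across the panel, including no APC, with small differences at most and only the no-E1 lane clearly negative. The rates remain unmeasured, so I recommend replacing the single endpoint with samples at roughly 0.5, 1, 2, 5, 10 and 30 minutes, and ranking the truncations by initial rate relative to no APC.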